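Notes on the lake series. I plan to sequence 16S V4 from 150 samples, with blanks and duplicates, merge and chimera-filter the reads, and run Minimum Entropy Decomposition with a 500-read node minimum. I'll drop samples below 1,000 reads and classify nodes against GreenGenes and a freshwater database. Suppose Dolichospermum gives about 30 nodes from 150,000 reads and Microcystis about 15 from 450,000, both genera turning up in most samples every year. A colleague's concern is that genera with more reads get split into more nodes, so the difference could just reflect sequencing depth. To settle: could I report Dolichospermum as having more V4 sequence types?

The concern has a real basis. With a 500-read minimum, a rare variant survives as a node only if its genus is sampled deeply enough, and extra reads also give recurrent errors more chances to pass. Both effects favour the genus with more reads.

Here that genus is Microcystis, which has three times the reads but half the nodes. A variant needs about 0.11% of Microcystis reads to reach the minimum, against about 0.33% of Dolichospermum reads, so Dolichospermum faces the stricter cutoff. Subsampling Microcystis to 150,000 reads would be expected to leave its count unchanged or lower, preserving or widening the gap. Both genera also go through the same libraries and filtering, and both recur across samples and years, so the comparison does not rest on one odd bloom.

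Depth therefore cannot explain the difference. Yes, I could report that Dolichospermum has about twice as many V4 sequence types as Microcystis in this series, roughly 30 against 15 at the stated node minimum, despite having a third of the reads.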